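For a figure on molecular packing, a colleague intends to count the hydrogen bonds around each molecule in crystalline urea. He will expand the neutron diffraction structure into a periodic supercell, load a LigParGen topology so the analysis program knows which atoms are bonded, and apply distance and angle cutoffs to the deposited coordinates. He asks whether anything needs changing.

A geometric hydrogen-bond count depends only on atom identities, positions, connectivity and cutoffs. LigParGen's urea parameters become a concern when they drive molecular motion, as in solution simulations, where they give excessive densities. Here the positions come straight from experiment, and no charge or Lennard-Jones term ever acts on them. Tabulated OPLS-AA would supply the same bonds and therefore the same count. He should include neighbors across the periodic boundaries, state his cutoffs in the caption, and proceed as planned.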